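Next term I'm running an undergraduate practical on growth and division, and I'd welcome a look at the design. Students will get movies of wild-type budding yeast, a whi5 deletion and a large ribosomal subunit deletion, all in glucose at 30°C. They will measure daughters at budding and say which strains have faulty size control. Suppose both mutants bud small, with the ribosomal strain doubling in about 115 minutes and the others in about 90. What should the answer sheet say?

It should say that budding size cannot distinguish a lost inhibitor from slow growth. For a given birth size, wild-type daughters have much the same average G1 in media with doubling times from 86 to 124 minutes, and slower ones just bud smaller. Large-subunit deletions follow that pattern.

Have the class pool at least 100 daughters per strain, noting time and volume at both birth and budding. Students should sort cells into birth-size bins shared with wild type, since small newborns wait longer. In each bin they subtract the wild-type median G1 from the mutant's, then average over bins and repeat for volume added. Expect whi5 daughters, which lack a G1/S inhibitor, to take less time and add less. Expect the ribosomal mutant to add less in roughly the usual time.

Someone will ask why slow cells don't wait. Probably birth size largely determines the length of G1, although reduced ribosome production or poor nutrients may instead actively lower the size needed to commit. Normal timing thus leaves room for altered regulation, but the exercise works whichever is true. Give full credit for a size-control call supported by size-matched minutes and cross-checked against gain.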